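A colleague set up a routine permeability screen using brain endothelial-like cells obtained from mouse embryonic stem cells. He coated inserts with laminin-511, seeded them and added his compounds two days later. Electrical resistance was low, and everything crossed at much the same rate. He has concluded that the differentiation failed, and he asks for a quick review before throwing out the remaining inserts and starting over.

He should keep the unused inserts, because low resistance at this age says little about the differentiation. A two-day wait suits many human stem-cell barriers, whereas these cells usually take about seven days to level off, in the region of 350–400 Ω·cm². His similar rates may simply reflect open junctions.

He should renew the medium daily with 10 µM retinoic acid and plot TEER, the blank-corrected resistance times membrane area. Transport belongs on the flat part of that curve, between days 5 and 10, using inserts at or above 300 Ω·cm². That cutoff was used for antibodies, so smaller compounds call for checking it with a size-matched, non-transported control.

His present inserts may still fall short because of the coating. Although laminin-511 is native to brain vessels, 80 µg/mL collagen IV with 20 µg/mL fibronectin can be expected to give about twice the resistance. He should use that mixture next time and reserve day 7 or 8. Evidence beyond a single line is lacking, so his own time course should settle both choices.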